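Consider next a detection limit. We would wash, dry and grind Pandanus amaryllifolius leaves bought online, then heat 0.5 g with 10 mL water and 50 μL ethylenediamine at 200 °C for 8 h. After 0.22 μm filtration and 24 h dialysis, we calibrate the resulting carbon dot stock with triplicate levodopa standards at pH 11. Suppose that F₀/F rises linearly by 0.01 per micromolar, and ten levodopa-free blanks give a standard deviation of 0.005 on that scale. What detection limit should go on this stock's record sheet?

Let's put the calibration on the board: F₀/F = 1 + 0.01C, with C in micromolar. We want the concentration whose signal rises three blank standard deviations above the baseline. Our blank scatter is already expressed on the F₀/F scale, so we can divide it by the slope without converting anything.

Before we do, should the leaves worry us? Another purchase could differ in age, moisture or composition and give dots with a different brightness or response. If the slope halved at the same noise, the limit would double, and appreciable variation between preparations is plausible. But we are filling in the record for this stock, and both the slope and the blanks were measured with it. Differences between purchases contribute nothing to that calculation. They just mean that a new preparation needs its own calibration.

We should also think about pH 11, where levodopa oxidizes in air. Its oxidation products may well produce much of the quenching, so the slope can depend on the wait before reading. Large differences in timing would matter, but we have a linear response and no indication of inconsistent handling. The chemistry makes incubation time a condition to record alongside the limit, and gives us no reason to reject the measured slope.

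Now we have 3 × 0.005 = 0.015 as our smallest detectable rise, and dividing by 0.01 per micromolar gives 1.5 μM. We should record a levodopa detection limit of about 1.5 μM, stating that it is 3σ/slope from ten blanks, for this stock in standards at pH 11. Beside it we note the dot concentration, wavelengths, incubation time and date. If the sheet also asks for a quantification limit, 10σ/slope gives about 5 μM.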